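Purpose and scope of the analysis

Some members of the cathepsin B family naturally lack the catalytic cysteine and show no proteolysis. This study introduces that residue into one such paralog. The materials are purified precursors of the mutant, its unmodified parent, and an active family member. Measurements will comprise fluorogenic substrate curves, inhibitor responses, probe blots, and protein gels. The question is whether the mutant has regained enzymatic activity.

The fluorescence in such experiments reflects how much enzyme has been processed and how much still survives. A revived paralog may degrade itself quickly, and its other substitutions may leave it poorly reactive with inhibitors and probes. Lengthy activation followed by a pass-or-fail E-64 test can therefore miss real activity. We will measure promptly and base the verdict on the matched parent.

First, inspect an alignment for misleading readouts. Without Glu245, Z-Arg-Arg-AMC may go uncleaved. Altered occluding loop histidines 110 and 111, or anchors such as Asp224, may compromise exopeptidase activity and CA-074 binding.

Second, prepare mutant and parent identically, adding substrate blanks, unprocessed zymogen, a pepsin-only mock, and the active relative as controls.

Third, locate the activation peak using immobilized pepsin at pH 4 and room temperature. Sample closely from the start, since a few minutes may suffice. Stop with 10 µM pepstatin A, pellet the beads, and assay without delay.

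Fourth, combine about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT in 200 µL of citrate-phosphate buffer. Take initial slopes from thirty-minute readings at room temperature. Scan pH, as the relative's optimum may not transfer.

Fifth, preincubate for fifteen minutes with 0.01 to 100 µM E-64 or CA-074. Divide each blank-subtracted slope by that of a vehicle control held equally long, which separates inhibition from decay.

Finally, score activity as restored when the mutant's cleavage is reproducible and increases with processing and concentration, with parent and mock at background. Confirm it by digesting proteins in pepstatin's presence, and verify on a gel that the parent was processed and persisted. A comparably active parent points to contamination.

That verdict stands even with poor inhibition or no DCG-04 band, though an independent preparation helps rule out a batch-specific contaminant. Experience with restored paralogs is sparse and the resistance is unexplained, so treat these conditions as starting points and let the titration establish this protein's sensitivity.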